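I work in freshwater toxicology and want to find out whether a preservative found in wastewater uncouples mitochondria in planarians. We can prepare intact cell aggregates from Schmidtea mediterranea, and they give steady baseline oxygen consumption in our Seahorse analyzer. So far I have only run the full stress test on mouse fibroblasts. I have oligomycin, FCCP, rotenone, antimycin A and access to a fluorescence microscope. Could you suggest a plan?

First establish whether rotenone plus antimycin A works in your cells. Intact Echinococcus multilocularis germinal layer cells can ignore this pair while responding to uncouplers. Subtracting the remainder then puts mitochondrial respiration near zero and destabilizes ratios. This is one laboratory's unexplained observation, and you should not assume it applies to planarians.

1. Attach equal amounts of cells to adhesive-coated wells, keeping the medium and temperature that give you steady baselines. Include cell-free wells.
2. Compare the inhibitor pair with vehicle, and verify the same stocks on your fibroblasts. If planarian respiration falls to a clear plateau, keep the usual correction. If it stays flat although the stocks work, omit the injection and subtraction. The mitochondrial share is then unknown.
3. Titrate FCCP, starting with 0.05 to 1.6 µM. Find the preservative's peak separately, since it may lie much higher.
4. Record baseline and inject oligomycin, starting at 1.5 µM and checking that this suits your cells. Then inject preservative, FCCP or matched DMSO into separate wells.
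5. From the oxygen consumption rates immediately surrounding that injection, calculate (rate after − rate before) / rate before for each well. This remains usable without an inhibitor response, provided the denominator is well above cell-free background.
6. Include both controls on every plate, run at least three independent experiments, and report concentrations alongside responses, because equal peaks can conceal different potencies.
7. Treat fresh aggregates with preservative, FCCP or DMSO for one hour, trying 10 µM compound initially. Add 0.1 µM TMRE for 30 minutes, wash, and image about 30 aggregates per condition. Divide each aggregate's integrated fluorescence by its area. These conditions may need adjusting for planarians.

If the preservative both raises oxygen consumption and lowers TMRE fluorescence relative to DMSO, you have evidence of faster respiration with a loss of membrane potential, which supports uncoupling.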